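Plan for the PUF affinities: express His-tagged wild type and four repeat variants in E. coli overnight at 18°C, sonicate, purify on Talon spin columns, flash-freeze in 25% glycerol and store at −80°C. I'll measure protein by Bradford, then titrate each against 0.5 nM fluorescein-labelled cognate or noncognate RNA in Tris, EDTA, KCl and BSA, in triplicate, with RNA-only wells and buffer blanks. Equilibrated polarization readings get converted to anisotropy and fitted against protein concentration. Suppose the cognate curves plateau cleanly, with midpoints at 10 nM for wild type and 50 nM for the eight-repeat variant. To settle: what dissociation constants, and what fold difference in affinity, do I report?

The RNA is at least twentyfold below either midpoint, so depletion is negligible and each midpoint approximates a dissociation constant. However, Bradford counts all protein, including contaminants and misfolded PUF. How much of each preparation actually binds RNA? After one Talon step and freezing, it could easily be half or less, and altering repeats can affect folding, so the error need not cancel between proteins. Clean plateaus won't reveal this, because adding enough partly active protein still saturates the RNA.

The true Kd is the midpoint multiplied by the active fraction. If wild type were 80% active and the variant 16%, both would have a Kd of 8 nM. I need to titrate each preparation against cognate RNA held well above Kd, around 1 µM with a labelled tracer, and obtain the active fraction from the stoichiometric breakpoint.

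For now, I report apparent Kd values of 10 and 50 nM, based on total protein, as upper limits. The fivefold gap can't be reported as an affinity difference until both are corrected.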